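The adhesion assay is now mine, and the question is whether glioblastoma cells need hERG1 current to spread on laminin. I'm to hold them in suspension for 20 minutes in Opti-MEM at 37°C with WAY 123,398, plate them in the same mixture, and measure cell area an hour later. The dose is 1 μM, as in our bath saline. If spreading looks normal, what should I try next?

Before changing the coating or the readout, I notice that the dose has been inherited across a change of solution. An inhibitor can be weaker in the new one, and if the loss is quick, even a short experiment is underdosed. My cells might then spread with plenty of working channels, and I'd mistake that for independence from hERG1.

Eighty minutes without serum sounds harmless, but this blocker at 1 μM loses much of its effect after only 15 minutes in warm Opti-MEM. That's before I would even plate. It might be bound or it might be degraded. Since the cause isn't established, I can't count on topping it up to solve anything.

So my next experiment would be to patch with the assay mixture itself. I'll make 1, 5, 15 and 40 μM in fresh saline, in medium warmed for 15 minutes, and in medium carried through all 80 minutes with cells. I'll measure hERG1 tails at −120 mV after 10 seconds at 0 mV, including medium without drug.

Then I'll repeat the spreading assay across those doses, with a hERG1-negative, EAG-positive line to expose off-target effects. If cell area shrinks in step with block in medium, I have a lead. I'll believe a negative only where the 80-minute mixture still blocks strongly.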